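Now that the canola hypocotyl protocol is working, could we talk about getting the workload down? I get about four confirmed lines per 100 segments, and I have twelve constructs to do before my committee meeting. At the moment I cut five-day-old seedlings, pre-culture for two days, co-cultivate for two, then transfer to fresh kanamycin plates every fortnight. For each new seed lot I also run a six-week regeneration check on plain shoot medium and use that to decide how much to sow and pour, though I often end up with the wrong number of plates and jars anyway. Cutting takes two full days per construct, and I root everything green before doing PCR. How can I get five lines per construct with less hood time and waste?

Drop the six-week regeneration check and plan from your actual transformation yield, since regeneration without Agrobacterium or kanamycin predicts it poorly.

1. Cut about 200 segments per construct. At 4%, that averages eight lines and gives roughly a 90% chance of at least five, whereas 125 would leave you short almost half the time. Top up only the constructs that miss.
2. Reserve one seed lot for all twelve. If you must change, check germination and include one uninoculated, nonselective plate in the real run.
3. Line up five to ten hypocotyls on wet sterile paper and cut them together, changing blades often. Aim for two constructs per session.
4. Run PCR on a leaf snip before rooting, including a vir gene check for lingering Agrobacterium. Root seven or eight positives per construct, each from a different segment, on kanamycin if your protocol allows.
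5. Pour for each transfer from the live count. Start with ten plates of 20 segments, discard dead tissue as you go, and make jars once the PCR results are in.

Keep the pre-culture, co-cultivation and fortnightly transfers as they are, since they work. If transfers remain the bottleneck, try three-week intervals on half of one batch. Start the constructs your committee most needs first, leaving three to four months for any repeats.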